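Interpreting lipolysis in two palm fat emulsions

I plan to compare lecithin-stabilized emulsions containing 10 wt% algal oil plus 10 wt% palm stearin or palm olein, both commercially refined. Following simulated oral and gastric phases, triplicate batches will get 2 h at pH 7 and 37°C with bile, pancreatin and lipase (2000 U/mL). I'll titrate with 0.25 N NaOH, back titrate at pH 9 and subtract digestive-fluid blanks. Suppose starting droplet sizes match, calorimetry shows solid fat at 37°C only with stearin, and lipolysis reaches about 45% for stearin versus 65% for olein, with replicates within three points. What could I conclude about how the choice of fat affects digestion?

Let's start with what the titrator sees, which is acid from any source. The blanks remove the digestive fluids' contribution, and the pH 9 step recovers long-chain fatty acids that remain protonated at pH 7. That makes it unlikely that we are simply missing enough of stearin's palmitic acid to explain the gap.

If both fats digested equally, could free fatty acids in the starting oils produce this difference? Refined palm fractions typically contain roughly 0.1% or less, around a hundredfold too little to supply 20 points directly. They could also act at droplet surfaces, but we have matched sizes, the same lecithin and algal oil, and abundant bile. Lipase will generate far more fatty acid within the first minutes than those impurities supply, so we can dismiss them.

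Next we ask whether solidity itself is responsible. Stearin also contains more tripalmitin and less oleate, so composition and physical state change together. Crystalline triglyceride is less accessible to lipase, and our calorimetry makes that the leading explanation, but differences in how the products dissolve in bile could contribute. This limits how precisely we assign the mechanism without weakening the comparison between fats.

We can conclude that replacing olein with stearin lowers two-hour lipolysis in this model by about 20 percentage points, or roughly 30%, well beyond the replicate spread and independently of starting droplet size. The result is consistent with solid fat at 37°C hindering digestion. It does not tell us whether the algal oil itself is protected, since titration pools all the fatty acids.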